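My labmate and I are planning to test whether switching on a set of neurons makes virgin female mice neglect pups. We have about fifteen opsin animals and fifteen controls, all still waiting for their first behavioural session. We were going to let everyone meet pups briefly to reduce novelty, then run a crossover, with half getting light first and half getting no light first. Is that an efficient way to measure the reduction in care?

I would remove both the introduction and the crossover. Virgins learn to parent from brief contact, and once they have done so without stimulation, your manipulation may no longer override it. The introduction exposes every mouse to that risk, and the crossover alone exposes half.

Keep them away from pups until the light is on. Give both groups three sessions at fixed intervals, ordered ON, OFF, ON, with identical illumination. Use two young pups per session, allow five minutes from first snout contact, and end the test if either is bitten.

Analyse retrieval and nest time for a group-by-session interaction, treating failed retrievals as censored latencies. Controls should get better with practice, while affected females should slip back in the last session. The first session and the overall group comparison may show little. Check the middle session for lingering suppression as well.

Support for this ordering is limited to sparse data on perifornical urocortin-3 neurons. If yours are different cells, try both orders in a few spare females and see whether starting unstimulated weakens the effect.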